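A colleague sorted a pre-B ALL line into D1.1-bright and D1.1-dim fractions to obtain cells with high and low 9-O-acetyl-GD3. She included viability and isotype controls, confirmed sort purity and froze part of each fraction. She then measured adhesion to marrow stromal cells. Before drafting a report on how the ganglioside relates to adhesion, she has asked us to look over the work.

Antibodies to 9-O-acetyl-GD3 also react with numerous proteins from pre-B ALL cells. On immunoblots, the D1.1 pattern includes a band of about 100 kDa ascribed to sialylated nucleolin and another of about 75 kDa. Her gates may therefore have separated cells by glycoprotein display, ganglioside content or both. Neither sort purity nor an isotype control distinguishes these possibilities.

The most important addition is a lipid measurement. She should extract equal numbers of bright and dim cells, omit any alkaline cleanup, and compare 9-O-acetyl-GD3 by thin-layer immuno-overlay beside a standard.

She should also solubilize each fraction in 1% Triton X-100 at pH 7.4 and probe adjacent blot strips with D1.1 and anti-nucleolin. This is worthwhile because 9-O-acetyl sialic acid attached to proteins can outlast SDS-PAGE and transfer. The link between D1.1 and nucleolin is circumstantial, so she should confirm it on immunoprecipitated protein.

For now, her report can relate adhesion only to D1.1 reactivity. A confirmed lipid difference would support an association with the ganglioside, although accompanying protein differences could still explain the behavior.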